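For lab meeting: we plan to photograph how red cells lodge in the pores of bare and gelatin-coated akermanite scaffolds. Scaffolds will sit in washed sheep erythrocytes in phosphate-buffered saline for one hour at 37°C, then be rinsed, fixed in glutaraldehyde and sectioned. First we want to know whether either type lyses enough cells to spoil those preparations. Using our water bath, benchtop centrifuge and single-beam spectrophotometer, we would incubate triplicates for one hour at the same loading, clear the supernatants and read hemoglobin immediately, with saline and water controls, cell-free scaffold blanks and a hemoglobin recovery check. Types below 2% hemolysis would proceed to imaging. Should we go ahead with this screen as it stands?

We need this screen to tell us whether cells survive the hour before fixation, and it uses the same loading and duration as the imaging preparation. So let's ask what could make a scaffold tube read differently from the saline control, apart from lysis.

Akermanite releases calcium, magnesium and silicate and can raise the pH, and a gelatin coat may slow that release. The two types could therefore expose cells to different solutions. But the cells we photograph will meet those same solutions, so any resulting lysis is something we want to count. We don't need to separate chemical damage from surface damage to make this decision.

Ceramic fines, calcium phosphate precipitate or shed gelatin could add absorbance and mimic hemolysis. Centrifugation removes most particles, and the cell-free blanks account for the remaining background. A single-beam instrument is adequate when we blank it and read promptly.

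The more serious error would be a false pass, because a porous ceramic can adsorb released hemoglobin, and alkalinity can change its spectrum. Both effects could differ between bare and coated scaffolds while leaving the water control untouched. Our recovery check tests exactly this, by showing whether a known amount of hemoglobin remains measurable after exposure to the scaffold.

Intact cells lodging in the pores also leave the suspension, but we measure free hemoglobin against complete lysis of the whole input, so trapping doesn't change our denominator. Rinsing and fixation might introduce their own artifacts, although those are separate from whether the scaffold lyses cells. Finally, triplicates might not resolve 1.9% from 2.1%, but that difference would hardly affect a photograph, whereas lysis extensive enough to spoil one would be obvious.

That leaves little risk of the screen misleading us for this purpose. We should run it as it stands and take the types below 2% forward to imaging.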